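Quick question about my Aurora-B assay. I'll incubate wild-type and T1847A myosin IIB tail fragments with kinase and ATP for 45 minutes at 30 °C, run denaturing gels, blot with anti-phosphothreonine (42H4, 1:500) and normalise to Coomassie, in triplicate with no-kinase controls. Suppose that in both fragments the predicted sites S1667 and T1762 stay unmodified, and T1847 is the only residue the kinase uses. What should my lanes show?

You should see a clear band at the fragment's size for wild type plus kinase, and essentially nothing above background for T1847A plus kinase. Both no-kinase lanes should be blank at that position, and Coomassie should show similar amounts of fragment in all four.

The reason is that you've removed the only residue the kinase uses. Alanine can't accept phosphate, and with S1667 and T1762 unmodified, nothing else on the mutant can supply a signal.

I did wonder whether the antibody could distort the size of the loss, since it misses phosphoserine and may read some phosphothreonines better than others. That would matter if phosphate were spread over several sites, because the fraction of signal lost might then differ from the fraction of phosphate lost. Here there is just one site, and it's a threonine. A general phosphothreonine antibody should recognise it, and any sequence preference would affect how bright the wild-type band is while leaving the mutant at background. So it doesn't change the comparison.

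You may also see a band from autophosphorylated Aurora-B in both kinase lanes, at the kinase's own molecular weight. It should be similar in the two, so just quantify the fragment band.

After subtracting the no-kinase background and normalising to Coomassie, with wild type set to 100%, the mutant should come out near zero in all three replicates.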